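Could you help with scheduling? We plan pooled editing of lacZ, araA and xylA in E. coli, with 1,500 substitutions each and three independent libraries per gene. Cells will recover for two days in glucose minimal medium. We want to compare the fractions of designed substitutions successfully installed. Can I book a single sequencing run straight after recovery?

Yes, once we've asked whether detection is standing in for something harder to achieve. An easy sign overcounts success when more steps must follow, as when Bacillus spores keep a plasmid's resistance marker yet fail to display its fluorescent protein. With essential genes, defective variants can likewise remain readable after recovery and disappear at different rates, so tolerance calls need around 15 further generations.

That problem requires cells that depend on the edited protein, and a claim that it works. Your genes serve to use lactose, arabinose and xylose, which cells on glucose don't need, and a read directly shows the installation you're asking about. Book one run for all nine libraries after recovery, at comparable depth per variant. Divide detected by designed substitutions in each, and treat the libraries as your replicates.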